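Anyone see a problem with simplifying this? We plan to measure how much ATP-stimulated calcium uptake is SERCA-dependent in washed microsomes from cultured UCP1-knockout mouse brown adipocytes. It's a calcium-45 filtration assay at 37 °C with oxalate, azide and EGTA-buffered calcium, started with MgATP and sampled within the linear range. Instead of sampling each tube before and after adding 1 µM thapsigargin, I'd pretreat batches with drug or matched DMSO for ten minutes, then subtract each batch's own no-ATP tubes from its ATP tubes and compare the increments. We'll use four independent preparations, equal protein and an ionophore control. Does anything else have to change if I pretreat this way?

The subtraction relies on drug and DMSO batches entering the assay alike except for SERCA activity. Could ten minutes of pretreatment leave them with different amounts of calcium inside?

In intact cells it would, because control cells keep pumping while inhibited stores drain. Washed microsomes, however, have essentially no ATP until you supply it. The pump is idle in both batches during pretreatment, and both leak for the same time. Any effect of thapsigargin on passive binding or tracer exchange also appears in that batch's own no-ATP tubes and is subtracted there.

Does it matter which state the pump is in when it meets the drug? Thapsigargin favours the calcium-free conformation, so calcium can slow the onset of inhibition. But binding is very tight and needs no ATP turnover, and ten minutes at 1 µM should be ample at ordinary assay protein concentrations. Pretreatment actually avoids the lag that would blur a rate measured just after adding inhibitor.

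The vesicles are also a mixture, and not all ATP-driven uptake need come from the endoplasmic reticulum. Brown adipocytes are rich in mitochondria, and contaminants lacking UCP1 might hold a membrane potential well. Azide, though, inhibits both respiration and mitochondrial ATP hydrolysis. Plasma membrane and Golgi calcium pumps are largely insensitive to this dose, so their contribution remains in both increments and cancels. The ionophore control distinguishes accumulation from surface binding.

What is lost by no longer using each tube as its own control? There is a little more pipetting variation, but equal protein from the same preparation keeps the comparison paired, and four preparations capture differences between cultures. In exchange, both rates cover the same interval after ATP addition, at a buffered calcium concentration and within the linear range. Any ageing or solvent effect during the wait is shared by the matched DMSO batch.

Go ahead with the pretreatment as you describe it. The DMSO increment minus the thapsigargin increment is a sound measure of SERCA-dependent uptake.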